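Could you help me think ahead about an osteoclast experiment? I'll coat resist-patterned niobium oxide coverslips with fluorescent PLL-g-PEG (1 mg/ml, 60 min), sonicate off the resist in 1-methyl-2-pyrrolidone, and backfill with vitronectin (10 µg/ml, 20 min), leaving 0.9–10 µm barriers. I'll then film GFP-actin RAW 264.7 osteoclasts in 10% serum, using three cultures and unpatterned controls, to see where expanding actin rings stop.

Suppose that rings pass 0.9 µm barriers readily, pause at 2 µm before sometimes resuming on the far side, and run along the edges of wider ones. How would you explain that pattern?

An osteoclast actin ring is a belt of linked podosomes, each needing integrin attachment to the substrate. It expands by assembling podosomes at its outer edge and dismantling them behind. Vitronectin supports this assembly and the PEG brush does not, so a barrier tests how far from the existing belt new podosomes can form and remain connected.

One alternative is that cells attach to defects in the PEG, making a crossing merely a walk over adhesive patches. Solvent sonication could strip some polymer, and serum supplies protein to fill holes. To explain the results, however, podosome-sized patches would have to be common in narrow stripes yet too sparse to let rings enter wider ones. PLL-g-PEG binds strongly to negatively charged niobium oxide and resists serum adsorption well, and rings running along wide barriers show that the coating works during filming. Fluorescence can reveal gross gaps, although not molecular defects. A rare flaw might assist an individual crossing, but is unlikely to produce the overall trend.

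Imperfect edges could also make barriers narrower than intended. An error of roughly a few tenths of a micrometre would shift the estimated threshold without changing the order of responses, so the measured fluorescent widths should be reported.

The likeliest explanation is that ring expansion needs local adhesion but can bridge short interruptions. A podosome with its surrounding actin network extends roughly a micrometre or two, so a 0.9 µm barrier lies within reach of neighbouring units. At 2 µm that reach is marginal, and the ring pauses until a protrusion attaches and establishes podosomes on the far side. Wider barriers prevent that connection, so assembly continues only sideways along the vitronectin edge. The practical bridging limit is therefore around 2 µm under these conditions, and it applies to the ring, since the cell body may span much larger gaps.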